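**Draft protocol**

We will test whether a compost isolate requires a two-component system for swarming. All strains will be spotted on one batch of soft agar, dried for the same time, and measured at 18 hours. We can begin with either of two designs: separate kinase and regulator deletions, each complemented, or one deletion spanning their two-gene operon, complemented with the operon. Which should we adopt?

**Comments**

Plate moisture is the usual concern, but a common batch and drying time cover it.

The first design infers the effect of total loss from partial losses, although leftovers can do damage of their own. A regulatory RNA, for instance, can lose activity when trimmed and regain it when trimmed further, possibly because a remnant misfolds with its core.

Here each single mutant retains an unpartnered signalling protein that might impair swarming, creating a false requirement. Evidence is limited to one system, but both singles can be defective while the double is normal. Complementation can't exclude this, since it also ends the partner's isolation. Adopt the second design.

1. Delete both genes without a marker, leaving no functional domains, and build the singles alongside for comparison.
2. Complement at near-native expression, with empty-vector controls.
3. Assay every strain beside the wild type.
4. Report a requirement only if the double has a defect that the operon rescues.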